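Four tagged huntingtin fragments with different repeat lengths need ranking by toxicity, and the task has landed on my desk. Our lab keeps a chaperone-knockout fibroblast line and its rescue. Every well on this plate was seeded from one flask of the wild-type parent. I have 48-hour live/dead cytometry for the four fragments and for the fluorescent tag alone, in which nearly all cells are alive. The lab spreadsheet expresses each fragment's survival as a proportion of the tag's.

I should use the spreadsheet as it stands, dividing each fragment's viable fraction among tag-positive cells by the corresponding fraction for the tag alone.

The time to distrust that calculation is when comparing lines that differ in their ability to handle protein. A deficient line may be killed by a supposedly harmless control, which lowers its denominator and makes it look as robust as its rescue. For that comparison, I would first express every construct, controls too, against each line's own reagent-only wells.

This plate, however, contains just the wild-type parent. All four fragments share one denominator, so dividing by it cannot change their order. The tag cells are also nearly all alive, which leaves no appreciable control toxicity for the ratio to conceal.

I will apply the same gates across the plate, calculate V(fragment) / V(tag), and list the fragments from lowest survival to highest. I will show the spread between wells so that nobody reads a near tie as a firm order, and label the ranking as applying to wild-type cells.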